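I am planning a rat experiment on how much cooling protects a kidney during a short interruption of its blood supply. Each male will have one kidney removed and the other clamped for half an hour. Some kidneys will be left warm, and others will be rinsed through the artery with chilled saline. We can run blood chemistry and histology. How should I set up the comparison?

A quick reading of that design would credit any difference to temperature, although you are also replacing blood with saline. Half an hour of warm clamping is mild, with creatinine falling by day 3. A cold saline flush can raise the peak and leave dysfunction and necrosis through day 5, possibly because unbuffered salt solution promotes swelling as sodium pumps fail.

Separate fluid from temperature by testing saline and histidine-tryptophan-ketoglutarate (HTK) preservation solution, each at 4 and 15 °C. Expect similar harm from both saline conditions and less from HTK, particularly at 4 °C. Add shams, unflushed clamps, and a group with vessel incision and repair but no flush. Keep ischemia time equal in all ischemic groups.

Measure creatinine and urea at baseline and on days 1, 3 and 5, using two-sided tests. Score necrosis on those postoperative days, expecting the clearest separation on days 3–5.

Support for this pattern is thin and other laboratories report mixed results, so confirm it in a pilot. Whether HTK beats no flush remains open.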